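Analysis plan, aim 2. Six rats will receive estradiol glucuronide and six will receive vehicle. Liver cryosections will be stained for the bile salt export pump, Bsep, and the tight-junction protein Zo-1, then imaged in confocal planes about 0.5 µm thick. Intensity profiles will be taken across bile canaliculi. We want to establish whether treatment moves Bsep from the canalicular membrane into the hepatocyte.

The endpoint will be M/(N + F), from profiles with two matching Zo-1 peaks. Summing both sides, M is Bsep within 0.5 µm windows centered on those peaks, N is the next 0.5 µm outward, and F is a 1 µm window deeper in the cytoplasm. Retrieval lowers this ratio, which we will compare with rats as replicates.

The canalicular center will be excluded. A thin plane may cross microvilli or open lumen there, so dimness need not mean transporter loss. This probably explains why center ratios and inside/total fractions understate group differences.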